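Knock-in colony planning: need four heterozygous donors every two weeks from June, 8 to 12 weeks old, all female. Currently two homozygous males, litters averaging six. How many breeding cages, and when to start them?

Set up two trio cages, each with one homozygous male and two wild-type females, starting around March 1. Every pup will be heterozygous, giving about three females per litter. Four dams littering every four to five weeks should supply five or six females per fortnight, a modest margin over your four.

1. In February, order females to be 7 to 10 weeks old at pairing. Match the background and check that the pups will carry the CD45 alleles your transfers need.
2. Start the first trio around March 1. Pups born in late March will be 9 to 10 weeks old in early June.
3. Start the second two weeks later to stagger births. If your first June date is fixed or either male is unproven, start both together.
4. Leave the males in for postpartum mating, provided your facility allows two litters per cage. Otherwise, separate pregnant dams and rotate six females through the males.
5. Wean at three weeks, allow about six holding cages, and use the oldest eligible donors first.

Add two dams if you wean fewer than ten females a month, and replace dams at seven to eight months.

Your weak point is having only two males, so intercross some early heterozygotes for replacements. For an autosomal allele, one pup in eight will be a homozygous male.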